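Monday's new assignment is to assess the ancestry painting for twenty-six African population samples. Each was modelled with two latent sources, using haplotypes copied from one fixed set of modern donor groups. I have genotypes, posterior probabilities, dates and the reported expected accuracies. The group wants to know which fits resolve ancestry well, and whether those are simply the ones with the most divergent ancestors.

What information does the painter actually have? It only has donors. Two ancestors could be far apart yet look alike from every panel, so I shouldn't expect their Fst to track accuracy.

I'll cut the genomes into their best-supported ancestries and leave out any fit whose smaller source is practically empty. Then I need Weir–Cockerham Fst for the source pair and all source–panel pairs, with counts taken site by site and components summed before division.

The column I most need is Rst. For each panel, let d be the difference between its two source distances and m their average. I'll take the mean of d²/m over panels.

If accuracy and Rst are both poor, I'll suspect our donors. If only accuracy is poor, I'll look at admixture age and the minor share. With no accepted threshold, I'll inspect the bottom few for a shared nearest panel and get independent dates.

I mustn't oversell this, since Rst predicts weakly and its support is thin. Simulating with the true sources held out should show how inflated our accuracies are.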